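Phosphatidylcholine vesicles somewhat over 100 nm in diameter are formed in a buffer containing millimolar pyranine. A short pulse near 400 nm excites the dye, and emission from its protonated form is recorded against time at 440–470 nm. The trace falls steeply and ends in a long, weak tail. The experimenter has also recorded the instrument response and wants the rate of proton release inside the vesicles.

The telling detail is the ratio of lipid to dye inside each vesicle. Millimolar dye faces tens of millimolar inner-leaflet lipid or more, so even weak association could affect much of it. Predicting bulk behavior from the small interfacial volume fails because it assumes evenly distributed dye.

1. Write the signal as a sum. External, free lumenal and membrane-associated dye contribute fractions fᵢ of the initial intensity and transfer protons at rates kᵢ. Before recombination matters, I(t) ∝ exp(−t/τ) Σ fᵢ exp(−kᵢt), with τ ≈ 5.5 ns.

2. Remove ordinary excited-state decay by forming p(t) ∝ I(t)exp(t/τ). The initial slope of −ln p is then k_eff = Σ fᵢkᵢ, a weighted average.

3. Eliminate the external term by gel-filtering shortly before measuring. Otherwise outside dye dominates, and k_eff approaches the bulk 9 ns⁻¹ whatever happens inside. Avoid alkaline buffer, since the trapped dye's pKa is about 7.1.

4. Fit the remaining average. For trapped dye, expect roughly half the bulk rate. Convolve the early-decay model with the instrument response, start at 5 ns⁻¹ and allow 2–12 ns⁻¹.

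5. Analyze the tail separately, because returning protons regenerate the emitter. The late log-log slope of p(t) is about −d/2 for diffusion in d dimensions, although buffer scavenging can distort it.

6. Test the prediction with free dye, unfiltered vesicles and filtered vesicles at matched buffer and pH. Only the last should be markedly slower. If it is not, check for leakage or incomplete filtration first.

The expected slowdown rests on sparse evidence, and association is inferred. Test it with anisotropy and by varying loading and salt, and remeasure for other lipids, especially anionic ones. Nothing in this derivation makes trapped dye a reporter of surface proton transfer, which calls for a lipid-tethered derivative.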